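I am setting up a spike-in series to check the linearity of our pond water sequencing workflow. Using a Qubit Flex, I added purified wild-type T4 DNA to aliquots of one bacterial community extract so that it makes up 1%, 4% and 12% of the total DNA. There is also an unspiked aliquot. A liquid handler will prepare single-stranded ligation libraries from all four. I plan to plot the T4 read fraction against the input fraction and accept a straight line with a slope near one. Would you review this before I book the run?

Change the input axis first, because a sound workflow would probably fail your test. T4 DNA is hydroxymethylated and glucosylated, which appears to make the Qubit assay report about a third of what is there. The Flex uses the same dye chemistry. Since single-stranded ligation captures this DNA fairly well, small spikes should come back at around two to three and a half times their labeled level.

1. Take the T4 stock and a few unmodified DNA stocks, such as lambda and T7. Make sure they are free of RNA and loose nucleotides, which raise absorbance.
2. Measure each by absorbance and on the Flex, and divide the first concentration by the second.
3. Divide T4's ratio by the typical unmodified ratio to get k. Use 3 provisionally if you cannot measure it.
4. Convert each nominal fraction f to kf/(kf + 1 − f), treating the bacterial background as ordinary DNA. With k = 3, your levels become about 2.9%, 11% and 29%. Your original plot would therefore be steep and slightly curved even with perfect recovery.
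5. Use the unspiked library to check for background matches to T4. In the others, divide T4 reads by all reads passing quality filters, since much of the pond DNA may match no reference.
6. Plot those fractions against the corrected inputs. Agreement suggests that the apparent excess arose when you measured the spike.
7. For future series, dose the clean T4 stock by absorbance, keeping the background on a comparable scale. Do not apply k again to mixtures made by absorbance.

Allow for a slope somewhat below one, because ligation may still recover modified DNA up to about twofold less well. The evidence is limited, and you can check by making parallel absorbance-based spikes with a less modified T4. Also avoid adding multiple displacement amplification for scarce samples, as that would nearly eliminate your spike.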